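A neuroscientist filming a calcium indicator through a mouse's skull would naturally assume that quick brightening means active neurons. Yet I read that running can brighten even a calcium-insensitive protein, possibly because overlying vessels narrow and less blood absorbs the light. The camera cannot tell the two contributions apart.

Bacteria in brown wood hydrolysate can mislead in the opposite direction. They can lighten the medium as they multiply, so lost colour cancels added cloudiness and growth reads low. An uninoculated blank misses this. In both cases, the surroundings contribute to the reading, and their share changes with the very condition under study.

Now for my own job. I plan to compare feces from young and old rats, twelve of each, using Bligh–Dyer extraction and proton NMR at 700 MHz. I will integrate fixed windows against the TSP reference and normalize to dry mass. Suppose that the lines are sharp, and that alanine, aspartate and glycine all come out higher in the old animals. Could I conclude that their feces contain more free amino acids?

I too would be giving a total reading one name. Anything else that responds in the same place joins that total, and it won't cancel if it differs between groups. My windows correspond to the camera, age to running, and leftover fecal material, probably macromolecules, to the blood. Unlike the fading medium, it pushes the estimate upward, most severely for weak peaks. I might report extra amino acids when old rats merely yield more background.

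So the conclusion would have to wait. Bligh–Dyer fecal extracts can keep a broad, variable signal at 1–5 ppm beneath perfectly sharp lines, and dividing by dry mass cannot remove an added term. I will pass matched aliquots from both ages through 3 kDa filters rinsed ten times, then tune a local-minimum baseline subtraction against them, starting at a 175 Hz search width. One width will serve for both groups. I will believe the age difference only if it survives nearby widths and appears in the filtered aliquots.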